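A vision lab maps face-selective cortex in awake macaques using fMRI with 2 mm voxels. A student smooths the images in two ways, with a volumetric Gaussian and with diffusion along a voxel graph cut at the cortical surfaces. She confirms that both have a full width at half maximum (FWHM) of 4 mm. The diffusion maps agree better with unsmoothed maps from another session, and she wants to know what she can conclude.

Add an unsmoothed analysis and a Gaussian matched on noise reduction before crediting anatomy.

**1. Why is verified FWHM insufficient?**

Width measures spread along surviving connections. Macaque cortex is roughly one voxel thick here, so diffusion has far fewer neighbors to pool, about a third as many in an ideal sheet. A score that punishes blur can reward it for doing less.

**2. How should she match the Gaussian?**

She should smooth many realizations of unit-variance white noise on each animal's grid and graph, including any resampling. At each gray matter voxel, the effective number averaged is N = 1/output variance. She then narrows the Gaussian until the median N values agree. Real noise is spatially correlated, so she should also compare residual variance in the scans.

**3. What would support an anatomical benefit?**

Diffusion must still lead when agreement is plotted against N over several widths. A shared curve means that averaging suffices to explain the gap. If neither beats the unsmoothed analysis, diffusion merely harmed agreement less.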